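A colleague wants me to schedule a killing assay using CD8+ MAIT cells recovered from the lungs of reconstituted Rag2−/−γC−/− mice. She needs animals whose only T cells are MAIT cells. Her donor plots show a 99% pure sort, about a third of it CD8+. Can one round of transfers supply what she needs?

It should, provided I stop conventional T cells from growing out. I will give anti-CD4 and anti-CD8, each at 0.1 mg intraperitoneally, just on days 2 and 5, and book the harvest after day 14.

Using anti-CD8 feels like sacrificing her effectors. But bearing the target need not cause lasting loss once this graft expands. Contaminants should disappear while MAIT frequency and the subset mix end up nearly normal. That rests on little evidence, so I will compare CD8+ yield and killing with untreated recipients before scaling up.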